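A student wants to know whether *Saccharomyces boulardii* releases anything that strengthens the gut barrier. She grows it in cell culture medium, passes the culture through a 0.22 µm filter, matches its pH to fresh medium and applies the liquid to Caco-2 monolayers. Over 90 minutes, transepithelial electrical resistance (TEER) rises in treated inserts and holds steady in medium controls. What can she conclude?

Start from what the current crosses: measured resistance = medium + support + monolayer. Subtracting a blank leaves the monolayer. Live yeast raise the reading nonspecifically for about six hours, possibly by settling into an extra resistive layer. That rise can hide opening junctions, so such cultures require tracer flux.

Her filter removed the yeast, so the ordinary sum holds. She should calculate TEER = (reading − blank) × membrane area and compare the 90-minute change with that in controls. A reproducibly greater rise supports tightening by the conditioned medium.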